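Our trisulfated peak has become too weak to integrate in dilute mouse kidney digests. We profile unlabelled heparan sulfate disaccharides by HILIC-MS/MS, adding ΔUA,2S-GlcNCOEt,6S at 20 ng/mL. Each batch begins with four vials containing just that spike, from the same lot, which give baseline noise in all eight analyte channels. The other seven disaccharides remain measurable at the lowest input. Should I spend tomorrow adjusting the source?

The usual response is to soften the source and look for adducts, and its weakness is that it overlooks background from the internal standard. A constant analogue spike can limit detection of its closest relative, here ΔUA,2S-GlcNAc,6S. That would leave a signal in your spike-only vials, however, and they are clean at the working concentration. Go ahead with tuning.

Run the trisulfated standard alone in full scan. If you see coeluting ions that have lost sulfate, lower the source voltages and temperature stepwise while watching the intact precursor. If the signal is spread over sodium adducts, replace the mobile phases and improve desalting. Then optimise collision energy for the best precursor.

If the peak stays weak, compare fresh low standards with ones left in your usual vials to look for adsorption. Test suppression by comparing the response to equal additions in digest and solvent.

Finally, recalibrate and confirm the lowest usable amount with replicates. Keep those four opening vials in the routine, because another lot of internal standard could behave differently.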